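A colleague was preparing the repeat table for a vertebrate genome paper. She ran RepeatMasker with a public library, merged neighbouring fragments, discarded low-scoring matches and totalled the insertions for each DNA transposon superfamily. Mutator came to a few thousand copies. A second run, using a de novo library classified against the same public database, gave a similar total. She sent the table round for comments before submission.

The filtering shows that these copies resemble their consensus sequences, but nothing here tests whether those sequences are Mutator. RepeatMasker simply repeats the library's label, and the second run drew its names from the same source. One bad label could account for the entire row, and vertebrate Mutator labels are particularly doubtful.

Before submitting, she should translate each contributing consensus in six frames and compare it with independent, trusted transposases, including a broad range of Mutator-like elements and their hAT and P relatives. She should then add the candidates to a curated catalytic domain alignment. A convincing member has both aspartates and the glutamate in place, together with the conserved blocks around them. Borderline sequences that align can be placed in a maximum-likelihood tree.

The row should count only families that pass, plus nonautonomous families sharing their termini and target site duplications. If nothing qualifies, it should read "none confirmed", with her original total footnoted. That wording leaves room for ancient elements whose domain has decayed.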